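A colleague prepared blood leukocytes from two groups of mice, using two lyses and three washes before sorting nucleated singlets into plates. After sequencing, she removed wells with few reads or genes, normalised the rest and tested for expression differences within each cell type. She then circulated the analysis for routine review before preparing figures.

The analysis needs a globin covariate. Red cells can survive washing and ride alongside nucleated cells, leaving haemoglobin transcripts that consume reads in perhaps 40% of passing wells. That estimate is tentative, so she should check hers. She should average log(normalised counts per million + 1) over Hba-a1, Hba-a2, Hbb-bs and Hbb-bt per well, split the histogram at its valleys and refit with these tiers, using the score itself if no valleys appear. Clear leukocytes with adequate non-globin depth should stay, because excluding every positive well could sacrifice far too many.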